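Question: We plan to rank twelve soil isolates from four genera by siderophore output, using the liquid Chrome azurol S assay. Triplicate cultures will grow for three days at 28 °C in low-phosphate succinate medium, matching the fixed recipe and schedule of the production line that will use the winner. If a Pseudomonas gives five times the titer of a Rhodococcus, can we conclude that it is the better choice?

Best answer: You are comparing different organisms under one condition, which can hide the ability of whichever prefers another. An antibody can similarly seem to block a human protein but not its mouse counterpart, merely because both were preincubated on ice.

In siderophore screens, succinate alone can conceal a strain that excels on glucose, and low phosphate can depress yield. That leads to a wrong choice, however, only if the loser could be given better conditions in use. Your line fixes the medium and schedule, and your screen reproduces both.

So yes, provided that the replicates agree, the Pseudomonas is the better choice for this process. Run the screen on succinate as planned.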